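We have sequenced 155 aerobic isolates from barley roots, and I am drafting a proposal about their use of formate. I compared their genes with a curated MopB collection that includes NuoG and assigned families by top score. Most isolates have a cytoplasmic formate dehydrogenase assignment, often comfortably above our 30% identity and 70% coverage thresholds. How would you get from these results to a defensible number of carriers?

Similarity scores barely notice whether a protein has its metal ligand. Complex I's NuoG, which lacks it, can therefore score convincingly as formate dehydrogenase despite your NuoG references.

Put all candidates, including those comfortable matches, into an alignment with verified examples of each family. Use a solved enzyme structure to find the residue that binds molybdenum or tungsten. Count an isolate only if a candidate has cysteine or selenocysteine there. Report carriers out of 155, both excluding and including unresolved sequences, alongside the fraction of hits rejected. Actual formate use still needs testing.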